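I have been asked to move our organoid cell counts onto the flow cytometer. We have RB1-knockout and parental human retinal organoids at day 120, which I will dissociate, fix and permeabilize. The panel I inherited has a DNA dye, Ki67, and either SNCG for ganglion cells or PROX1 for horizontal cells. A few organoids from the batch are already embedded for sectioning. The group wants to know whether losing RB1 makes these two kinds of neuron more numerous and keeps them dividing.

I should add a cone-lineage antibody to every tube and gate out the cells it labels before calling anything a neuron. Without RB1, proliferating cone precursors can carry SNCG and PROX1. They would land in my neuron gates with their Ki67, so a shrinking population could appear to be growing. A separate cone tube would not tell me which events to remove, and a second neuronal marker might label the same intruders.

I will try RXRγ on parental organoids first. It also labels some normal ganglion cells, so if it removes control neurons, I will try CRX or OTX2 and confirm that the replacement labels the knockout's tumor-like cells.

On a microscope I would use a z-stack to establish which nucleus owns a signal. Here I need strict singlet gating, since a neuron stuck to a cone precursor would read as one double-positive cell. Lineage-positive, cone-negative singlets are my candidate neurons. Double-positive singlets go in a cone-like gate, and I read Ki67 in each.

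For every antibody and genotype, contamination is double-positive events divided by all lineage-positive events. I will also test RBPMS and LHX1, keeping the antibodies with low values. The cycling fraction is Ki67-positive candidates divided by all candidates. Because tumor growth dilutes percentages, I will use counting beads to estimate cells recovered per organoid, remembering that dissociation loses some neurons.

The embedded organoids can show me position. SNCG cells crowded apically would worry me, as ganglion cells lie mostly basally. Any candidates still cycling need a further tube containing VSX2, since progenitors accumulate too and can express PROX1.

If we get single-cell RNA data, I will remove doublets, annotate from many genes, and investigate disagreements by looking for my markers in the proliferating cone cluster. This gating has not been benchmarked, so my own controls must justify it.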